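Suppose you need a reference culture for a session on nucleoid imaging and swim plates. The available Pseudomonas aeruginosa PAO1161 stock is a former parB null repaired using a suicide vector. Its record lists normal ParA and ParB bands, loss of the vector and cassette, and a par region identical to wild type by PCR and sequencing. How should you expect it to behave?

1. Check the genotype. Defects despite normal bands have been seen, in one unquantified observation, with the vector still integrated at the par locus. This stock has a fully restored locus, so that concern does not apply.

2. Grow it in the same medium and to the same phase as the test cultures, because both influence anucleate counts.

3. Expect normal swimming and segregation, since verified revertants recover both. Use the stock as your reference without further construction.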